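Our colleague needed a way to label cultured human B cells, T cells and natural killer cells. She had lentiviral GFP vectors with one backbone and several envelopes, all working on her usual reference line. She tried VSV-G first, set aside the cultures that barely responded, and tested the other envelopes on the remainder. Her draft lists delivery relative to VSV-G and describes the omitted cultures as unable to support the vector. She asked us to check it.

The omitted cultures should go back into the experiment. VSV-G depends on LDL receptor family members, and a culture short of these may readily accept an envelope that binds something else. Her first step may have removed exactly the cultures where switching envelopes helps most.

She should apply every stock to every culture, with replicate, dose-matched envelope-free wells to define each background. Reproducible expression through any envelope shows that the backbone functions there, and the VSV-G failure then points to entry. If just one envelope works, a blocking antibody can check its specificity. If none works even at a later reading, the correct description is "unresolved".

The table also needs recalculating, because weak VSV-G entry shrinks the denominator and flatters every other envelope. Using equal cell numbers and unsaturated doses, she can transform positive fractions with m = −ln(1 − p), then obtain T = (m − m_background)/v for stock volume v. A reasonable convention is to list log10(T_culture/T_reference) separately for each stock, VSV-G included, with upper bounds where nothing was detected.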